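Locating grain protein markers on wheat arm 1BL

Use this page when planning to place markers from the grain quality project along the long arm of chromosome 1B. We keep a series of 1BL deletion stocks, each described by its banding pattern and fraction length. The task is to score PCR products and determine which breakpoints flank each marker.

Accept a marker as proximal to a break only when the lines broken farther out carry it as well. A single positive can deceive: on 4AL, the Chinese Spring line 4AL-13 retains near-tip sequence despite looking terminally deleted, and published values misorder several other breakpoints. How often this happens on other chromosomes isn't established, so let the 1BL marker patterns show what our stocks contain.

1. Run all stocks together with euploid, 1B nulli-tetrasomic and arm-specific controls, to tie each product to 1BL.

2. Order the breakpoints using many markers, with fraction lengths as a first draft. Simple terminal losses must nest inside one another.

3. Follow each marker through that order, because absence from a less deleted stock undermines a proximal call.

4. If one stock's extra markers fit no order, suspect a retained fragment. Bin them separately using the other stocks, as repeating the PCR cannot change a stock's content.

5. Consult a genetic map, because the panel cannot fully locate such a fragment. Then file the intervals supported across the series.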